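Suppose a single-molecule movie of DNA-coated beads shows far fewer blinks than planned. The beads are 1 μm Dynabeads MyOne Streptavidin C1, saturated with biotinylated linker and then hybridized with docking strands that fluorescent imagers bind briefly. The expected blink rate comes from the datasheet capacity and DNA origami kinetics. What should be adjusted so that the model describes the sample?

**Adjust the site number.** This preparation shows about a thousand times fewer accessible sites than its nominal capacity. Extra linker, sonication and fresh beads do not close the gap, whose cause remains undetermined.

**Measure a replacement.** Image whole beads and a noncomplementary control with inclined illumination and an astigmatic lens. Start with 500 pM imager and 100 ms frames for 30 minutes, diluting if spots overlap. Cluster localizations by bead, merge consecutive-frame localizations into events, and subtract the control to obtain E events per bead.

At those settings, an on-rate of 10⁶ M⁻¹ s⁻¹ gives roughly E/0.9 sites. Simulate binding with that on-rate and your imager's off-rate, varying the site number until it reproduces each bead's E. Report the result as origami-equivalent accessible sites.

**If you need more signal, assay docking strands in bulk.** With low loading, try preformed duplexes first. With high loading, try subsaturating linker or a longer spacer. Recount to learn whether the change helped. For the present batch, model with the measured count and the unchanged on-rate.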